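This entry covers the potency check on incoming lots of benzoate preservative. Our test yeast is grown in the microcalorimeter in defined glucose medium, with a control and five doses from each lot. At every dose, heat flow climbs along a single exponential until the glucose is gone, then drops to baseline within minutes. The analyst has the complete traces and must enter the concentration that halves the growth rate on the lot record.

Use the ordinary exponential growth rate.

1. Look over each whole trace. Early rates mislead when an additive acts on a later metabolic phase, or when changes in maximal rate and nutrient affinity cancel. Shoulders, extra peaks or broad, rounded tops would call for plotting heat flow against cumulative heat and fitting both parameters for each phase. Here one exponential runs right up to exhaustion at every dose. There is no later phase, and the cells stay effectively saturated with glucose, so the measured rate already is the maximal rate.

2. Fit a straight line to the natural logarithm of baseline-corrected heat flow against time, because its slope is the growth rate. Skip thermal equilibration and the final drop, since neither reflects exponential growth.

3. Divide each slope by that of the control from the same run, to allow for differences between days.

4. Plot this ratio against dose and interpolate to 0.5. Record the result as the IC50 for exponential growth rate, so that readers know which quantity was halved.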